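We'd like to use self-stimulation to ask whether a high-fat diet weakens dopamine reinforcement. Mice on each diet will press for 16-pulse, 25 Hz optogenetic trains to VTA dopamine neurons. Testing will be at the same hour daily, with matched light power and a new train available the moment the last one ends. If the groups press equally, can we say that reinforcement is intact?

You would be certifying a system from one strong stimulus under lenient conditions. Downstream outputs often hold steady until most of their drive has gone. In drug screens, a reporter of bacterial secretion can stay bright with secretion nearly halved, probably because only a severe block trips it.

Your press rate could be just as uninformative. With immediate re-arming, mice can press about as fast for 4 pulses as for 16, probably because they are near top speed. If losing three quarters of the train can go unseen, I suspect that a dietary deficit could too.

Check in control mice that halving the train lowers pressing. A 1 s lockout from train offset can separate 4, 8 and 16 pulses, so begin there. Reports conflict, with 3 s suppressing pressing in one mouse setup and rats persisting at 20 s, so adjust as needed. Ratios of 5–10 are worth piloting as well, though they may collapse responding and their support concerns frequency in rats. Compare diets on a schedule that clearly distinguishes 8 pulses from 16.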